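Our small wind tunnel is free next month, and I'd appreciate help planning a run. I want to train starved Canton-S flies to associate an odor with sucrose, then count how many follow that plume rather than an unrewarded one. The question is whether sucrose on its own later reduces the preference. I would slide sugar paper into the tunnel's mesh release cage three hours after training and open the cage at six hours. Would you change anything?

Set up agar vials alongside the release cage for the sugar session. In hungry Canton-S tested in a T-maze, sucrose eaten in a housing-type agar vial cuts learned approach, sometimes to nothing, while sucrose eaten in the maze tubes does not. Your cage could resemble either, and if it acts like the tubes, you would wrongly decide that free sugar does nothing.

Prepare 25 ml vials with 3 ml of 1% agar. Give both vials and cages either dried sucrose paper or plain paper, making four conditions. At three hours, expose all four in parallel for five minutes, away from the plumes, because a novel odor prevents the loss. Hold everyone on sugar-free agar until the six-hour test.

Score rewarded-plume choices minus other-plume choices, over the total. Average two groups with opposite odors rewarded per replicate, aim for ten replicates, and confirm that plain-paper flies remember.

Should neither container lower the score, inspect starvation, feeding and stray odors. Should both lower it, keep your cage. Should only vials do so, feed in vials and save the tunnel for testing.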